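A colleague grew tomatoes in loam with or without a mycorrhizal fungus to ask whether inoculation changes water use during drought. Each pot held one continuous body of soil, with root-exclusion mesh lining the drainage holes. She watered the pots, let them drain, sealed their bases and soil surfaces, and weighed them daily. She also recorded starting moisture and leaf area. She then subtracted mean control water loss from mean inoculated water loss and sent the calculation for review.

The subtraction is appropriate. What settles this is the position of the mesh, which only covers the drainage holes.

Mesh causes trouble when it separates roots from soil whose depletion is being measured. Drying loam can lose contact with it, leaving water trapped in control compartments while hyphae apparently bridge the break. Such designs need fungus-free baselines with and without mesh before the result is applied to undivided soil. Here the soil is already undivided, and no water has to cross mesh to reach a root. There is no barrier to calibrate.

She should keep her calculation, taking each pot's initial mass minus its final mass and counting one gram as one milliliter. The difference between treatment means should carry a confidence interval based on pots as replicates. She should also show starting moisture and leaf area, since wetter pots and larger plants can lose more water.

The result can be reported as the overall effect of inoculation on water use. Weighing alone does not show how much traveled through hyphae.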